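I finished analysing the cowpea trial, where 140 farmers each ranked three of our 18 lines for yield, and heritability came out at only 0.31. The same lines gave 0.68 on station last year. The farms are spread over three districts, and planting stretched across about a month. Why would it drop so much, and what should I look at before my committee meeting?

Most likely the drop reflects noisier measurement, and 0.31 is quite plausible on farm. Each line appeared on only about 23 farms, plots vary more than on station, and ranks carry less information than weights. First check that both figures use the same basis, since a line-mean heritability can be far above a single-plot one. A single station trial also counts interaction with that site and season as genetic, flattering the 0.68.

Next, lines may really rank differently across districts or planting dates, especially if they vary in photoperiod sensitivity or maturity. Fit a Plackett-Luce tree with both covariates, checking whether the late planters were mostly in one district. A clear split suggests modelling that interaction and recommending lines by group. No split is inconclusive, with only about eight appearances per line per district.

Finally, check for swapped best and worst entries, mislabelled packets and failed plots, enumerator by enumerator. Rerun without any documented failures.

For the committee, bring an interval for heritability from bootstrapping farms, and plot farm scores against station means. Broad agreement points to noise, while large reversals suggest the station favours different lines. If it remains unclear, propose retesting the best eight on a similar number of farms, which would more than double replication.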